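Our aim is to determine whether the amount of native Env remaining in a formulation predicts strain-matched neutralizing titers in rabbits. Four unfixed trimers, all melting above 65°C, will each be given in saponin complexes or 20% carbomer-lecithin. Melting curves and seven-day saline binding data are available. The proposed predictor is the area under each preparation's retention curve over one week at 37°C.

We will first measure retention in each actual formulation at 0, 2, 6, 12, 24, 48 and 72 hours and day seven. Discounted saline curves could greatly overstate the area, because carbomer-lecithin can abolish detectable binding within three days despite thermostability, whereas saponin spares about half for a week.

Apex and CD4-binding-site signals vanish together, so we will integrate each separately as 100 × response / untreated starting response, allowing zero and checking native gels. These expectations rest on limited in vitro evidence, and rapid loss will not be assumed to mean poor titers.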